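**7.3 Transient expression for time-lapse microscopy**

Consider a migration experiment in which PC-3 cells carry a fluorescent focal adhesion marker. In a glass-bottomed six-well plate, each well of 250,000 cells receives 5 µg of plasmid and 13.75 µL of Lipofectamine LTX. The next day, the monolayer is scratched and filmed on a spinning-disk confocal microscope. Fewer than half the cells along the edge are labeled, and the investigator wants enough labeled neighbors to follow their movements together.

Cells that sense foreign DNA strongly can express best at doses far below the customary ones. PC-3 internalizes plasmid efficiently, so adding more is unlikely to fill the gaps. A tenfold reduction, by contrast, can label most of the population while lowering interferon transcripts severalfold.

The remedy is a descending series of 5, 2.5, 1.25, 0.5 and 0.25 µg per well, in triplicate, with the optimum expected near 0.5 µg. Lipid remains at 13.75 µL throughout, regardless of the resulting ratio. The missing mass is not replaced with carrier, which could stimulate the same sensors. After one and two days, the investigator records the labeled proportion, brightness and number of surviving cells, and selects the least DNA that gives maximal labeling with visible adhesions.

The series is necessary because the effect is poorly documented across constructs and reagents, and altered complex formation may explain some of it. Good candidates are lines that induce cytokines after transfection. Little benefit is expected in HEK-293T, which largely lacks the sensors, or in T cells, where uptake may be limiting.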